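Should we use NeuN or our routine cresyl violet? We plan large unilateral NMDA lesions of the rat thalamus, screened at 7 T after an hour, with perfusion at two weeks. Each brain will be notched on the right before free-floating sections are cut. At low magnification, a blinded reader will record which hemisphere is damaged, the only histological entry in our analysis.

Best answer: Flipped sections are the familiar hazard, but the notch deals with them.

You would be viewing damage through signals that include the tissue's reaction, which matters when an answer depends on the border. One-hour T2 can flag success while overstating volume fivefold. Glial staining can make low-power cresyl violet tracings about half the size of NeuN ones, and smaller after months. Labs differ on this, so anyone reporting volumes should check it.

Your reader, however, records only left or right. A large lesion drawn at half its size remains in the same hemisphere, so the bias cannot change the entry. Use cresyl violet, orient each section by its notch, and score the side as planned.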